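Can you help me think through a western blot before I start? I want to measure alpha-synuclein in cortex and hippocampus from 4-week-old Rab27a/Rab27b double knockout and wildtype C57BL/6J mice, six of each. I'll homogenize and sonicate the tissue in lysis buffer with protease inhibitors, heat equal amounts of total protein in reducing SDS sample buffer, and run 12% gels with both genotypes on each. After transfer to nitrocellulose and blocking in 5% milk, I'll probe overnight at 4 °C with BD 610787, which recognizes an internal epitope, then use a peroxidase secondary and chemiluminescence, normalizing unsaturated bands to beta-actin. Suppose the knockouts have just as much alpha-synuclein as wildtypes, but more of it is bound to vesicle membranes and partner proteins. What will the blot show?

A standard western works best for proteins that dissolve in SDS, shed their partners and stay on the membrane after transfer, so it's worth checking alpha-synuclein against those requirements.

Binding could lower the signal if it hid the epitope or carried protein into a discarded pellet. However, alpha-synuclein binds vesicles peripherally through an amphipathic helix, and its ordinary partner interactions are noncovalent. Heating in reducing SDS disrupts both, exposing the internal epitope whatever the protein was bound to in the tissue. Sonication in a normal detergent lysis buffer also releases the vesicle-bound pool. A substantial loss would require something like spinning membranes out of a detergent-free lysate, or resistant aggregates, which are unlikely in four-week-old mice and aren't implied by your premise. Just make sure your buffer contains detergent.

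Retention is where alpha-synuclein fits the method less well. It is small and disordered, and some can wash off nitrocellulose during incubations. But by then the molecules from both genotypes have been denatured and separated from their partners, so they should be lost in similar proportions from the same membrane. It is also abundant in cortex and hippocampus, so this should cost some sensitivity without creating a genotype difference. If bands are faint, use 0.2 µm membrane and fix it in 0.4% paraformaldehyde for 30 minutes before blocking.

You should see a monomer band at about 15–18 kDa, with essentially the same actin-normalized intensity in knockouts and wildtypes in each region. The blot will correctly report equal total alpha-synuclein, and the extra binding won't appear as a weaker or shifted band. Detecting that redistribution would take a separate experiment, such as membrane and cytosol fractionation.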